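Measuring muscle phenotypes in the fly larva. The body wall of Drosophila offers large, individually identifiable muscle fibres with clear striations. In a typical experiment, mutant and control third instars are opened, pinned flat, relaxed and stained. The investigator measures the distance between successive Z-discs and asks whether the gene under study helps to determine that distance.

A simple comparison of means assumes that larvae of one instar are interchangeable. In fact, they differ considerably in size, and their sarcomeres lengthen as they grow. The resulting error is approximately:

bias = slope of sarcomere length on fibre length × difference in mean fibre length

Under fully proportional scaling, a 10% mismatch would shift an 8.5 µm sarcomere by 0.85 µm. This is pessimistic, since fibres also add sarcomeres, but genuine effects may be just 1–1.5 µm.

The remedy is to compare like-sized examples of a single named muscle. Measure each fibre between its attachments, admit those within a predetermined interval common to both genotypes, such as 400–500 µm, and analyse one mean per larva. Laboratories have obtained mixed results, so establish the slope in your own material. Where a mutation itself shortens fibres, as in hypercontraction, present matched and unmatched results together with body mass.

Shape and activity also contribute. The Tubby marker shortens sarcomeres, making its carriers unsuitable controls. Diminished contraction can lengthen them, so crawling should be assessed before a direct role is claimed.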